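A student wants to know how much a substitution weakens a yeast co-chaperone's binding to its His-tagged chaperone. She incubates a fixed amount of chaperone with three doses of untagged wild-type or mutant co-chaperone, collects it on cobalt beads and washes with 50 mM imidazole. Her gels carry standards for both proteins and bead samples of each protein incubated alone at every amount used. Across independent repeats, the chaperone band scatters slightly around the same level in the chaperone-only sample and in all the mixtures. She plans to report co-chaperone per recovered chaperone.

The right calculation follows from how each band arises. Call the chaperone the bait and the co-chaperone the prey.

1. Convert intensities to pmol with each protein's own standards, since different proteins stain differently.

2. Let I be the bait input, r the fraction surviving the washes, and h a handling factor covering bead loss and loading. Recovered bait is B = I × r × h.

3. Some prey sticks to the beads themselves. Subtract the matching prey-only sample to obtain bound prey, P.

4. Let f be the prey carried per retained bait molecule. Then P = f × I × r × h.

5. At equal input and dose, with handling averaged over repeats, P(mutant)/P(wild type) = [f(mutant)/f(wild type)] × [r(mutant)/r(wild type)].

6. Dividing within a lane gives P/B = f. This removes h, which is noise, but also removes r.

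Losing r matters when prey binding helps bait stay on the beads through imidazole washes. Retention then carries part of the difference between variants, and division multiplies the mutant's relative score by B(wild type)/B(mutant). A twofold retention advantage for wild type would double the mutant's score. In that case, one compares P at fixed input and reports B separately.

Here, however, the chaperone is recovered equally well alone and with either variant at every dose. Thus r is constant, the retention ratio in step 5 equals one, and the scatter in B reflects handling. Division discards no binding signal and may reduce noise, so her plan is sound.

7. Calculate P/B for every mixture.

8. At each dose, calculate relative binding = (P/B for mutant)/(P/B for wild type), and report the mean and spread across repeats.

The result is a semiquantitative comparison of binding under these conditions and should not be read as a ratio of affinities.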